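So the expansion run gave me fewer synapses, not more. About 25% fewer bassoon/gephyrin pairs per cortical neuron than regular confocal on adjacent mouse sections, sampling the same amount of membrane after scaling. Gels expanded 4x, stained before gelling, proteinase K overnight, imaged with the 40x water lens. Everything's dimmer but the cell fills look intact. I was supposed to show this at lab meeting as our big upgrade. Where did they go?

Most likely the synapses are still there, but their labels have dropped below your detection threshold. Fourfold expansion dilutes the signal 64-fold by volume, polymerization damages dyes, and proteinase K releases poorly anchored antibody fragments. A bright fill survives this, but a pair is lost whenever either punctum fades.

There are three causes worth separating:

- Label loss is especially likely if you used Alexa 647 or Cy5, which survive gelation poorly. Switch to Alexa 488, Alexa 546, CF568 or Atto 647N, and anchor with fresh AcX at 0.1 mg/ml overnight.
- Your pairing rule may reject real synapses. Bassoon and gephyrin overlap in ordinary confocal, but their roughly 100 to 150 nm separation becomes 400 to 600 nm in the gel. Pair by distance, starting around 250 nm in original tissue units, and rescale your size filters and membrane search band.
- The confocal count may be inflated. Axial blur creates chance pairs and assigns neighboring synapses to your cell, so part of the drop could be better accuracy.

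Start with the images you have. Count each marker separately per corrected tissue volume, then score a few cells by hand. Depletion of one channel, with surviving puncta barely above background, suggests label loss. Preserved single counts with visible partners that the script rejects point to pairing. Shifting one confocal channel sideways by a micron or two estimates chance pairs.

The decisive test is to image the same cell before and after expansion and follow individual pairs, seeing whether they vanish, separate or belong to a neighbor. That also gives you the local expansion factor, which matters because a 15% underestimate alone would lower density per membrane area by nearly 30%.

If signal remains poor, use a protein-preserving protocol with heat and SDS denaturation and stain afterward, checking both antibodies first. For lab meeting, show a resolved bassoon/gephyrin pair beside its confocal counterpart, and present the counts as still being validated.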